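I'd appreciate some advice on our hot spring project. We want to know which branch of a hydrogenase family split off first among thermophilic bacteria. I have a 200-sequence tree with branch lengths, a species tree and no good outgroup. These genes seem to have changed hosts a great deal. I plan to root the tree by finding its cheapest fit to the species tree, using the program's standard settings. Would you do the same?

I would root this family by minimal ancestor deviation, which uses your branch lengths to locate the root least at odds with a molecular clock. Heavy transfer pulls reconciliation roots toward the tips, so your apparent first branch could be a young one. Whenever you do root by reconciliation, change the loss/duplication/transfer costs from 1/2/3 to 1/2/5, because pricier transfer improves roots in prokaryotic simulations even when transfers abound. That only slightly relieves the skew in real transfer-rich bacteria. Although uneven rates weaken minimal ancestor deviation, take your branching order from it.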